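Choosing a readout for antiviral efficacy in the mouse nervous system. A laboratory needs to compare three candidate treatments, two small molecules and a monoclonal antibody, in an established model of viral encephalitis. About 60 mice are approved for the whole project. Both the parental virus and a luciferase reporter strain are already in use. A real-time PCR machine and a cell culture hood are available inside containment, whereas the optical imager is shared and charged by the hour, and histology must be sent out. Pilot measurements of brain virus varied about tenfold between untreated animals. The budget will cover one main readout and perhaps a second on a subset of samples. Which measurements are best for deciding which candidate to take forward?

Use brain viral RNA by RT-qPCR at one fixed time as the main readout, with infectious titer on a subset. Both can be done inside containment on the same homogenate. Use the parental virus, since reporter strains are often attenuated.

1. Allocate about 40 mice to the comparison. Use eight per candidate, eight for vehicle and eight for isotype control, assuming the small molecules share a vehicle. Keep 20 to confirm the winner.
2. Start treatments at the same clinically relevant time, ideally once virus has reached the brain. Earlier dosing may only measure prevention of neuroinvasion.
3. Collect at peak brain load, just before controls reach humane endpoints. Perfuse, homogenize a whole hemisphere to avoid regional sampling error, and freeze separate aliquots at −80°C. Fix the other half in case histology becomes worthwhile.
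4. Analyze log copies per microgram of RNA, using a standard curve and a host reference gene. If the tenfold pilot spread corresponds to a standard deviation of 0.5 log or less, eight per group should detect a one-log reduction, though it will not rank close candidates.
5. Run plaque or TCID50 assays on the best two candidates and their controls, because RNA can outlast infectious virus. Residual antibody or drug can suppress titers in the dish, so check recovery of virus spiked into treated homogenate.
6. Record daily weights and blinded clinical scores, which cost almost nothing and can reveal toxicity.

Advance the candidate that lowers brain virus by at least a log and improves clinical condition, then confirm it against control with ten mice each, followed to humane endpoints or sustained recovery. Break ties on tolerability and ease of dosing. If the antibody wins, follow survivors for two to three months, because a single dose may only postpone disease. Late relapse varies between models, so check for it with continued weighing and a final brain RT-qPCR.

Imaging is the better choice when clearance rate or rebound is the main question, but hourly charges and signal loss through the skull count against it here. Make infectious titer the main readout if a candidate acts on particle maturation or infectivity, which qPCR could underestimate.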